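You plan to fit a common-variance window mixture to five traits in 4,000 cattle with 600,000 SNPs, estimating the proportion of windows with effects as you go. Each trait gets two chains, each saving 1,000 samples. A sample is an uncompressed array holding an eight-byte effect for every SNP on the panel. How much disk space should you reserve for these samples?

With so many more unknowns than observations, a selection model may retain far too many terms. Here it could include nearly every window, probably because densely marked windows can fit residual noise. That would mislead anyone interpreting the proportion, and would enlarge files that listed only nonzero effects.

These arrays, however, hold every SNP, and a zero occupies eight bytes like any other value. Inflation may well occur, but cannot change their size, so ordinary multiplication is enough. One sample takes 600,000 × 8 bytes, or 4.8 MB, and one chain takes 4.8 GB. Reserve 48 GB for the ten chains.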